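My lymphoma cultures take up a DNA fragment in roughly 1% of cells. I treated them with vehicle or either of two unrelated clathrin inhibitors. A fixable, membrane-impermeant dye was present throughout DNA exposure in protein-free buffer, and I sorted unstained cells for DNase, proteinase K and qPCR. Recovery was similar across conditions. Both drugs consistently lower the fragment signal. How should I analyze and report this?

You can interpret the decreases in the ordinary way. When uptake is rare, drugs can distort bulk qPCR by letting DNA leak into the otherwise inactive majority. That requires leaky cells to reach the extract. Your dye marked permeable cells during the exposure itself, and your sort removed them.

For each sample, subtract the genomic reference Cq from the fragment Cq. Subtract the matched vehicle difference from that value to obtain ΔΔCq. If both assays amplify with close to 100% efficiency, relative uptake is 2^(−ΔΔCq). Otherwise, use standard curves. Confirm that the readings lie within the quantifiable range and are clear of your no-DNA background.

Calculate confidence intervals on the Cq scale, treating independent cultures as replicates, and then convert them to ratios. Report each drug separately, along with the sorting gate and recovery.

Agreement between two unrelated inhibitors supports a contribution from clathrin-mediated entry in this line. State that conclusion with the usual qualification that inhibitors are imperfectly specific.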